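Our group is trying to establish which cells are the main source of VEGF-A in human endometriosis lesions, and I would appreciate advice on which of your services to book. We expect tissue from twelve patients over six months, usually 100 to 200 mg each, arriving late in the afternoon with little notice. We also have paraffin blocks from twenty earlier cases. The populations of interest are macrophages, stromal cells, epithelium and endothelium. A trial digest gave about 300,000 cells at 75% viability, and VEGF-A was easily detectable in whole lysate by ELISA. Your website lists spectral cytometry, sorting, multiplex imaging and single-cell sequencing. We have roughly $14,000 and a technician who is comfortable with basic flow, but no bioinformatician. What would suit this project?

I'd book multiplex imaging on your paraffin blocks, combining VEGFA RNAscope with antibodies to CD68, CD10, pan-cytokeratin and CD31. Secreted VEGF-A binds matrix and neighbouring cells, so transcript identifies producers more reliably than protein staining.

Pilot three blocks with PPIB and dapB control probes, then run all those with adequate RNA, provisionally allowing $9,000. Your technician can use QuPath to measure signal per cell and each population's share of the total. Record cycle phase and hormonal treatment, and include an unstained section, since haemosiderin-laden macrophages can mimic signal.

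Cryopreserve fresh tissue as fragments, then spend the remainder on batched sorting for qPCR, adding overnight secretion ELISAs where yields allow. If the old blocks fail, fix some fresh tissue for imaging. I'd skip sequencing, which would exhaust your budget.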